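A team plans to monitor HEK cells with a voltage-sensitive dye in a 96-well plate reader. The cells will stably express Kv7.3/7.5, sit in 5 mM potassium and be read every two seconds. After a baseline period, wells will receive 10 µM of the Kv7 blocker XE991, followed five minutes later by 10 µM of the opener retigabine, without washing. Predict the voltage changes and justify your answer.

Model answer

The second addition stimulates a system that the first has nominally made unresponsive. Such insensitivity is often a matter of degree, and a strong stimulus exposes what is left. A plant receptor engineered to prefer a new chemical, for example, still answers to high doses of its old hormone, probably through retained affinity.

Here, XE991 should depolarize the cells by reducing potassium current, but even a large depolarization need not mean that all the current has gone. Retigabine could enlarge the rest and pull the voltage back, which an unwary reader would call a dye artefact or an unrelated drug action.

I would tentatively predict substantial repolarization, because of a known subunit difference. This XE991 dose inhibits Kv7.3/7.5 by under 60%, and retigabine can raise that current above its initial level, whereas Kv7.4 is over 80% inhibited and recovers very little. With half remaining, twofold enhancement is enough. Laboratories don't all agree, and a dye reports current only indirectly, so the team should confirm this by voltage clamp in vehicle, XE991 and both drugs. They should also add wells with more XE991, where repolarization through Kv7 should dwindle.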